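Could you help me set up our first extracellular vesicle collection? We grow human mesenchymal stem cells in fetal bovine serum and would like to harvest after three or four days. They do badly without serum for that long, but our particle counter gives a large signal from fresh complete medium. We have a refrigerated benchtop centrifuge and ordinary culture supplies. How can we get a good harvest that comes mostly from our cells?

Your particle count reflects both what the serum contributes and what the cells release, so lowering the background helps only if the cells remain productive. The tempting shortcut, a 100 kDa ultrafilter, takes away close to nine tenths of serum protein. Growth can then falter at either 5% or 10% serum despite normal viability. Polyethylene glycol (PEG) removes particles about equally well and spares around half the protein.

1. Stir 20 mL sterile 50% w/v PEG 6000 into 80 mL serum and hold it at 4°C overnight.
2. Pellet the precipitate at 1,500 × g for 30 minutes.
3. Pass the supernatant through a sterilizing filter and supplement your medium with 5%.
4. Track cell numbers until harvest day against 4% untreated serum, which is the equivalent amount. Do not skip this, as the protocol has had little validation.
5. Take medium without cells through the entire procedure, and subtract its particle count to estimate your harvest.

The influence of residual PEG on vesicles is untested, so include that blank and PEG alone in any functional experiment.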